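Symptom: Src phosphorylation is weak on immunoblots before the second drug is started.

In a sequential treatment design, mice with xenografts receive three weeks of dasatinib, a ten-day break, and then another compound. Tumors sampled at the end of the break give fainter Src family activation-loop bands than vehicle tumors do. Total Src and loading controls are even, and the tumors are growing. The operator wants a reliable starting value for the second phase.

Likely cause: The decrease may well be real. A break chosen from plasma half-life allows for clearance, but weeks of dasatinib can leave tumor phosphorylation reduced for one to three weeks. This can occur despite growth, and RNA sequencing may reveal no common response.

What to check: Confirm that both arms were frozen immediately and lysed with phosphatase inhibitors. Run four or five existing tumors per arm on the same blot. Divide each phosphoprotein signal by its total protein signal, then take log2(treated / mean vehicle) within each model. Probe a substrate such as CDCP1 and another target such as DDR1. A coordinated fall supports a lasting dasatinib effect, provided that tumor size and immune content do not explain it.

Remedy: Treat the end of the break as a pretreated state. Include a dasatinib-then-vehicle arm, harvested alongside the dasatinib-then-compound arm, so that leftover suppression is not credited to the second drug.

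Limits: Persistence has little documentation beyond one regimen, and its mechanism is unknown. Use timed harvests and tumor drug measurements before choosing a longer break.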